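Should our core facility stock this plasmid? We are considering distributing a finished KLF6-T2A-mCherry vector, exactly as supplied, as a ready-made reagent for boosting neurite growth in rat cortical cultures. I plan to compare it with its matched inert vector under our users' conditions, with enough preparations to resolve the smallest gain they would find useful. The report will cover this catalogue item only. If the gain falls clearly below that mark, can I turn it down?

Yes. Your comparison measures exactly what your users would receive.

There is a known catch when people use such a vector to learn what KLF6 itself does. In transfected rat cortical neurons, the T2A-mCherry version stimulates less neurite growth than the untagged gene and can seem inert. Why it does so is unresolved. Anyone drawing conclusions about the native gene should use untagged KLF6 with a separate marker plasmid.

Your report, however, concerns a finished product. Any activity lost through its design is part of its performance, and a weak result would be the correct assessment of it. An untagged arm could perform splendidly without making this item any more useful to your customers, so you don't need one.

Run the two vectors with equal DNA, score them blind, and estimate the difference and its confidence interval across preparations. Put the full construct name on the report. If the interval lies below your usefulness threshold, decline to stock it.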